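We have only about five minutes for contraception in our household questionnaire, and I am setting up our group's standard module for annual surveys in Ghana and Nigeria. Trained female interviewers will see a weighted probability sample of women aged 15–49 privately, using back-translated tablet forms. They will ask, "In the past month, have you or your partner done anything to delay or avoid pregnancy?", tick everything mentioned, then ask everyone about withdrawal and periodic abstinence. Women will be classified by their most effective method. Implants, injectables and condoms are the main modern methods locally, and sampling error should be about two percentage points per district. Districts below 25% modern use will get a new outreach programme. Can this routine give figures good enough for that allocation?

The allocation depends on modern use, so I need to see where a modern user could be lost or invented. Private interviews with female interviewers should limit concealment, and the weighted probability sample deals with selection. Two points of sampling error will blur districts close to 25%, but any cutoff has that problem.

Could prompting for withdrawal and periodic abstinence distort things? It will raise traditional reports, but a woman using both condoms and withdrawal still counts as modern under the most-effective-method rule. That leaves my numerator intact.

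Then there is "in the past month". It is meant to define current use, but paired with "done anything" it also asks about a recent action. A woman whose implant was inserted last year may reasonably say no. So may one whose three-monthly injection was eight weeks ago, and about two thirds of such users will have had no injection in the past month. Many will understand the intended meaning, but I can't assume that nearly all will. Condom users who haven't had sex recently may also say no.

Does anything recover these women? Ticking everything mentioned only captures what they volunteer. The follow-ups name only traditional methods, so a missed implant user becomes a non-user or a traditional user. Back-translation would faithfully preserve the ambiguity.

How large could this be? If true modern use is 30%, two thirds of it is implants and injectables, and three in ten of those women say no, I would record 24%. Those figures are illustrative, but that loss is three times the sampling error and crosses the threshold. It would also vary with each district's method mix, so no single correction would fix it, and annual surveys would repeat it.

I won't rely on the routine as written for allocation. I'll ask, "Are you or your partner currently doing something or using any method to delay or avoid pregnancy?", then ask everyone by name about implants, injectables and condoms alongside the two existing prompts. That should still fit within five minutes.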